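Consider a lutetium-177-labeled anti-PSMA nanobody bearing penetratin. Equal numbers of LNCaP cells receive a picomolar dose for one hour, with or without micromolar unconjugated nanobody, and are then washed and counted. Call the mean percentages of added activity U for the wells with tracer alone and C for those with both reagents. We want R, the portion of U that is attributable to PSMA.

Three pools make up U: receptor binding R, displaceable background d, and fixed background k. The middle pool is needed because unconjugated nanobody can also dislodge conjugate from receptor-negative cells.

Complete competition leaves C = k. Thus U − C = R + d, which can exceed R and provides no floor.

Treat PSMA-knockout cells identically, obtaining U₀ = d + k and C₀ = k. Eliminating d gives:

R = (U − C) − (U₀ − C₀).

This unvalidated estimate assumes shared backgrounds and full competition, so confirm that C and C₀ roughly agree.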